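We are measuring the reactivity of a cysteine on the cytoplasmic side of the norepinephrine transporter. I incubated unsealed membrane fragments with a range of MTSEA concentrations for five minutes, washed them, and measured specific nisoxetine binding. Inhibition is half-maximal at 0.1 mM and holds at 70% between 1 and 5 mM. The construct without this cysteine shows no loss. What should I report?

Report the plateau and the rate directly. In whole cells, the plasma membrane can keep MTSEA from a cytoplasmic cysteine and make its effect look small. Your unsealed fragments already expose that face, so you have no need to titrate detergent.

The plateau supports the reading that modified transporters keep about 30% of their binding in this assay. Use the half-maximal concentration in k = ln(2)/(t × IC50). Entering 300 seconds and 0.0001 M gives about 23 M⁻¹ s⁻¹.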